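In mouse tissues profiled by microarray, microRNAs (miRNAs) whose predicted target mRNAs are raised relative to all predicted targets are not detectably scarcer than those with unshifted targets. Human tissues appear similar. Because miRNAs repress their targets, it is tempting to rank these miRNAs as the scarcest, but that reads too much into the profile. Equal abundance isn't established either.

Lowered targets do mark more abundant miRNAs on average in mouse and human tissues, except heart. For miR-122 in mouse liver, the miRNA itself causes the lowering.

Why some target sets are raised is unknown. In mice, their 3′ untranslated regions are long and GC-poor, so gene properties are one possible explanation. Alternatively, they may reflect real scarcity that the measurements miss, since they often belong to miRNAs specific to other tissues.

To find active miRNAs, use TargetScan conserved seed predictions. In mouse brain, liver and skeletal muscle, they recover more known miRNAs than miRanda or RNAhybrid, but miss a third or more overall. The following is one workable screen:

1. Keep genes called present, or above the median signal if calls are unavailable.
2. Group miRNAs into families sharing a target-recognition seed, keeping those with more than 50 expressed targets.
3. Using all expressed predicted targets as background, test each family for lowering with one-sided Wilcoxon rank sum and Welch t-tests on log expression.
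4. Rank families by the number of targets below the background median divided by the number above it.
5. Shortlist families passing at least two of the three methods, using p < 0.1 for the tests and an equivalent number of top-ranked ratios.

Agreement with known expression is modest, some scarce miRNAs get flagged, and family members cannot be separated, so confirm important candidates directly.

A rise in the same targets after specific miRNA inhibition, against a matched control, does indicate lost repression, because the genes are held constant. Likewise, a low value from a validated miRNA assay does indicate scarcity.

The pattern isn't established for RNA-seq, single cells, tumours, other animals or newer predictors. There too, avoid treating raised targets as proof of scarcity, a precaution that costs nothing.

To check your system, take existing miRNA measurements for your tissue and compare the raised and lowered groups separately with the unshifted group, using confidence intervals. If the lowered group is more abundant and the raised group shows no difference, use lowered targets alone. If the raised group is reproducibly scarcer, use it as a hint of scarcity. If neither differs or the intervals are wide, measure your candidates by RT-PCR.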